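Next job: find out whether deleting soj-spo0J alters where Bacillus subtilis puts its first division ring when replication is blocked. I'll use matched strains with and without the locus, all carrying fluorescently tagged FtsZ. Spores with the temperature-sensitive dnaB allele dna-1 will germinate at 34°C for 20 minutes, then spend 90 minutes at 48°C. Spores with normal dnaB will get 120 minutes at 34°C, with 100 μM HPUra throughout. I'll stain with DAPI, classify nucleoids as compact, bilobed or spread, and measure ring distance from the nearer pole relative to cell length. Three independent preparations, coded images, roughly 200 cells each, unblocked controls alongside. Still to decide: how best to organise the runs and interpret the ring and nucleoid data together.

Your comparison depends on the blocks holding equally well in both genotypes. Deleting soj-spo0J disturbs DnaA regulation, so extra replication could conceivably spread nucleoids and free midcell. However, dna-1 stops helicase loading downstream of DnaA, and 20 minutes of germination should end well before initiation. HPUra inhibits PolC, is present throughout, and should stall forks however many origins fire. Mimicking a large placement shift would take substantial synthesis in many cells under both blocks, which is unlikely.

The treatments also do other things. Stalled forks under HPUra induce the SOS response and can induce resident prophages, while 48°C alters growth and can dim fluorescent proteins. These effects are shared within each strain pair, and SOS inhibition through YneA acts mainly after FtsZ assembly. They could alter ring yield and cell length, but are unlikely to create a genotype-specific position. They do mean that you should compare genotypes within each block.

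Finally, mounting cools the cells, allowing DnaB to recover, and DAPI with UV exposure can alter nucleoids. A few minutes allows little replication, so keep handling short and equal, and image FtsZ first.

I would go ahead as designed. Run each strain pair side by side from every spore preparation, staggering starts and alternating the order. Include normal-DnaB strains through the 48°C shift and solvent-only controls at 34°C, sampling unblocked cells early enough to catch their first rings. For each cell, record length, ring presence, ring position, nucleoid class and whether the ring overlies DNA. Report ring frequency and the midcell fraction (0.45 to 0.50 from the nearer pole), overall and within nucleoid classes at similar lengths. More central rings explained by more bilobed nucleoids would suggest that altered chromosome organisation relieves occlusion. More central rings within a class, especially over unbroken DNA, would suggest weaker occlusion or an effect beyond gross nucleoid shape.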